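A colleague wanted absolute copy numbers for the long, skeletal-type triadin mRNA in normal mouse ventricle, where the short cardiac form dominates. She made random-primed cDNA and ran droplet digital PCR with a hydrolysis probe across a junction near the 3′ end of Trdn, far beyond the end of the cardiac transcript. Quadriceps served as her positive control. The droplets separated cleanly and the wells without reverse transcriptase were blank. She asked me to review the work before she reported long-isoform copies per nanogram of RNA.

A droplet turns positive whenever it holds cDNA containing the target junction, regardless of where that RNA began. In mouse heart, the promoter of the antisense lncRNA Trdn-as, inside Trdn, also fires in the sense direction. The resulting non-coding RNA splices an unannotated first exon onto the remaining 3′ exons. Her count therefore includes both this RNA and the long mRNA. The excess has not been quantified, but it could be most of the signal. Clean droplets and a working muscle control cannot expose it, since both templates give the same product.

I recommended moving the forward primer upstream of the Trdn-as promoter. It should sit in the last shared sequence, around exon 8, with the reverse primer in the first skeletal-specific exons, around 9–10. She should check these landmarks in her annotation, avoid the cardiac-specific end, and put the probe across a splice junction, because antisense transcription reaches exon 8.

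She can then run both assays on both tissues. A distal-to-upstream copy ratio much higher in ventricle than in quadriceps suggests internal initiation, which 5′ RACE can confirm. The new count may include TRISK51, so she should not label it TRISK95.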